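Dear colleague,

Anyone sorting brain cells would assume that beads bearing the astrocyte antibody ACSA-2 collect astrocytes. From juvenile mouse forebrain they also collect many cells of the myelin-forming lineage, probably because some share the antigen, and astrocytes get credited with their transcripts.

Likewise, several bacterial genes taken to signal bile acid conversion appear in stool from people with short bowel syndrome even when the products are nearly absent. Other bacteria probably carry similar genes. Both markers lose their exclusiveness in unfamiliar company.

That brings me to your plan.

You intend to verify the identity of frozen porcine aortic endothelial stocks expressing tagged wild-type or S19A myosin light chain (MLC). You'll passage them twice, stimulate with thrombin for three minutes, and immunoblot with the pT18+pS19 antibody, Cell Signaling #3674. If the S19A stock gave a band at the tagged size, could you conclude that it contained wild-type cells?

You too would let one marker decide identity beyond its proven range, where something else may answer to it. The antibody is your bead or gene search, and mutant MLC phosphorylated only at T18 is the uninvited cell or bacterium. You could discard a perfectly good stock. Unlike stray cells, though, this species can't be cleared away first, since it is your intended protein.

The antibody detects T18-phosphorylated S19A on blots, however selective it seems in native lysates or stained cells. Wild type and S19A both give bands, while T18A and T18A/S19A do not. Probe a parallel blot with a pS19 antibody, including wild type as a positive control. A correct S19A stock should lack that signal at the tagged position while retaining its total-MLC band.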